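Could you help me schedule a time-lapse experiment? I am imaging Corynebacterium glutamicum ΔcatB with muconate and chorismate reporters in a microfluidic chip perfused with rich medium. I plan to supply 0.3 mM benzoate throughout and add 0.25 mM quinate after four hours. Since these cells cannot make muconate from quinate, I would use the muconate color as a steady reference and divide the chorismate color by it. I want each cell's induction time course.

Expect your reference to rise. In this strain, quinate amplifies the benzoate-driven muconate signal at doses as low as 0.1 mM, despite causing no such signal alone. Your ratio would then understate chorismate induction.

1. Perfuse four separate lanes with plain medium, benzoate only, quinate only and both. Switch media at four hours in every lane, adding quinate only where assigned. The benzoate-only lane matters because a before-and-after comparison would confuse enhancement with ordinary reporter accumulation.
2. At matched times after the switch, use mean muconate-reporter intensity per cell to find E = (F_both − F_quinate)/(F_benzoate − F_plain). Repeat with independent cultures on separate chips. If E consistently exceeds 1, drop this reference. The size and timing of the effect under perfusion are not established.
3. Report the colors separately, or use a constitutive reference that you have checked under all four feeds.
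4. If you need the muconate color to ignore quinate, delete qsuB, which routes quinate carbon into protocatechuate. Rerun the lanes, expecting E near 1, and recalibrate both reporters, since the chorismate response should increase.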